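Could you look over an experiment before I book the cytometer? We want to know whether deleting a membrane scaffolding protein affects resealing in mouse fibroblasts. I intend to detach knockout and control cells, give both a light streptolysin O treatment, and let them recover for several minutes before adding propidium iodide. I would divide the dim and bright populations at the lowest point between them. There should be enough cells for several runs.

Spend those cells on more toxin concentrations. A light treatment can miss a genotype difference, and your divider accepts cells with modest dye uptake, which in all likelihood are still slightly open.

Prepare untreated cells and four doses spanning 50–300 ng/ml. Allow 5 minutes of cold binding, then 1 or 5 minutes at 37 °C with calcium. Return to ice, give 50 μg/ml propidium iodide for 5 minutes, and measure at least 10,000 cells. Add calcium-free tubes, including a dose short of saturation.

Since groups report differing outcomes, overlay your plots and apply both your divider and one at the untreated population's upper edge. Then follow what you see.

- If baselines or calcium-free staining differ between lines, match them before judging resealing.
- If shifted or intermediate cells fall below your divider, try the edge gate first. Adopt it, or the shorter recovery, if it reliably exposes a gap you would have missed.
- If the readouts agree and the dim peaks sit on the untreated ones, use your original divider with 5 minutes of recovery.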